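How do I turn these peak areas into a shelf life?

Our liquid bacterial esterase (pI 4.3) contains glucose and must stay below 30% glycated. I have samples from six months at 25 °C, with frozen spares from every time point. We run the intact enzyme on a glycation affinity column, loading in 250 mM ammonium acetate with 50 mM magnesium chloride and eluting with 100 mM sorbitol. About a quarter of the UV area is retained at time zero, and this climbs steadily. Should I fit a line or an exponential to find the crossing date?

Remeasure before fitting either. Your buffers indicate a boronate column, where that much salt can make unglycated acidic protein bind. Much of your starting value could be an artifact, which would shift the date far more than the choice of curve. Your weak eluent may also leave protein behind, so subtracting time zero is no dependable repair.

1. Thaw initial and late spares, and strip out free glucose by size exclusion.
2. Drop the magnesium and cut ammonium acetate to 100 mM (7.71 g/L), adjusted to pH 8.6 with NaOH. This can still capture most glycated molecules.
3. Put 400 mM sorbitol (72.9 g/L) in that buffer for elution, and check that going higher does not enlarge the peak. Clean with 100 mM acetic acid and re-equilibrate between runs.
4. Run both spares in replicate from 250 mM acetate down to below 100 mM. Keep the repeatable condition with the lowest time-zero binding. The suggested concentrations have only one fungal enzyme and one column type behind them, so this is your evidence for the esterase.
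5. Get intact masses of both peaks. Glucose adds 162 Da, and only a substantial loss of those species into the flow-through argues for restoring salt. Aging can also create unglycated binders, such as a −18 Da variant. Those would distort your slope even after baseline subtraction.
6. Rerun the whole series. Calculate f = bound / (bound + flow-through) from blank-corrected areas at 280 nm. Call it apparent glycation and report the initial value, f₀.
7. Now fit the data. With glucose in excess, a reasonable first model is −ln(1 − f) = −ln(1 − f₀) + kt. If the residuals support it, the crossing time is ln[(1 − f₀)/0.70] / k. Base the shelf life on its lower confidence bound.

If your 30% limit was derived with the old buffers, review that as well.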